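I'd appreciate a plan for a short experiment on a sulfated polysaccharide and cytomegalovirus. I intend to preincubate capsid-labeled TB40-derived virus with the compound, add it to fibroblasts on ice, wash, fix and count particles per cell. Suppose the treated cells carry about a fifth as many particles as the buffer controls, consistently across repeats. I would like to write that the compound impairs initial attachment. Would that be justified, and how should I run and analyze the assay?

Counts like these arise because virus can stick to chilled cells while uptake and fusion are largely halted. Washing removes the free particles, so the spots that remain measure initial attachment. A compound that lowers their number has interfered with that step.

Cold assays become hard to interpret when the count is unchanged and someone concludes that the inhibitor acts only later. The decoy PDGFR-alpha-Fc, for example, lowers the number of cytomegalovirus particles fibroblasts retain at 37°C, an effect that ice may miss. Ruling out an attachment effect therefore takes matched warm and cold counts. In your case the cold count itself falls, and you are claiming only the effect it shows. That conclusion stands without a warm arm.

Run the ordinary assay as follows.

1. Divide one virus stock between compound and buffer, and preincubate both for the same time. This gives the two arms equal input.
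2. Chill the cells and both mixtures before combining them, and keep the plates on ice for the same binding period.
3. Wash every well the same number of times with cold buffer, and fix without letting the cells warm up.
4. Include wells without virus to set the background, and stain the nuclei so that you can count cells.
5. Choose fields without looking at the virus channel. Use the same imaging settings and spot threshold for all wells.
6. Calculate background-corrected particles per cell, and divide the treated value by the control value within each independent experiment.
7. Report the average ratio with its confidence interval, using experiments as the replicates, and state the temperature and binding time in the legend.

If the ratio comes out near one fifth, as you suppose, write that the compound impairs initial attachment to fibroblasts, reducing binding on ice by about 80%.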